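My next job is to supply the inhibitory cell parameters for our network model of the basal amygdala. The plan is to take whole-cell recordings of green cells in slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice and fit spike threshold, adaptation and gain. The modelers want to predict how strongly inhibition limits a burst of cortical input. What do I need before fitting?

I need each cell's identity first. Around one in four green cells patched in this preparation is a principal neuron, so fitting everything would build excitatory cells' properties into the model's inhibition. I'll have spare sections stained for CaMKII and GAD67 to check our animals, expecting CaMKII in roughly a third of green cells. Then I'll sort the recordings by firing pattern and confirm the calls against any recovered biocytin fills. Principal and unidentified cells get their own tables, and only confirmed interneurons go into the fit.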